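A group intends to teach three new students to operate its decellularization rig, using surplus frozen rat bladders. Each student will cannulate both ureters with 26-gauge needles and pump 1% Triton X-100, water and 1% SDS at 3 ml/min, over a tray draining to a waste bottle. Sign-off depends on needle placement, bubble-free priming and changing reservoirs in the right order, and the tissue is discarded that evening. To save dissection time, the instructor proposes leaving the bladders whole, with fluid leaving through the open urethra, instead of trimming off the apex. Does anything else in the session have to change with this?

With the apex removed, fluid escapes through a wide cut, whereas a whole bladder drains through a narrow tube whose resistance varies between specimens. A long male urethra will drain less freely than a short stump, and thawed tissue may fold. At 3 ml/min, a rat bladder with a blocked outlet would fill in well under a minute. Here, however, the urethra is stated to be open, and dead tissue has no active sphincter tone. Some bladders may swell more than others before flow settles. Even an occasional kink would show itself as obvious swelling or a leak into the tray, at the cost of a surplus specimen.

A whole bladder also holds more liquid, so the change from Triton to water to SDS will be less abrupt inside it, and the dome may receive different detergent exposure from the base. That could matter if anyone were measuring cell removal, residual detergent or scaffold mechanics. This tissue goes in the waste that evening, and mixing these solutions produces no hazardous reaction, so there is no reason to lengthen the rinses or verify decellularization.

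The assessed skills all lie upstream of the outlet. The ureters enter near the bladder neck, away from the apex, so the students place the same needles in the same structures. Trimming might offer a view of the interior, but placement is judged at the ureter, and gentle filling of an intact bladder gives its own sign that fluid is entering. Priming is judged in the tubing and needles, while reservoir order is independent of the specimen. The pump delivers the same total volume, which lands on the same tray and reaches the same bottle.

Nothing else in the session needs to change. The instructor can leave the bladders whole and take the saving in dissection time.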